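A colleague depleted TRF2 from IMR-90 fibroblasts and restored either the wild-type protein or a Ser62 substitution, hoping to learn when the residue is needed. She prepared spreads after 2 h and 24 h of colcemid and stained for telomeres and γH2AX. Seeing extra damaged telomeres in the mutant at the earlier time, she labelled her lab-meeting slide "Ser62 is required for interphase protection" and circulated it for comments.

The label is premature, because no interphase cell was examined. It assumes that telomeres stay protected for the first four hours or so of arrest, yet altering Ser62 can apparently cut that interval short. Her entire early excess could be mitotic.

She should count damaged telomeres in untreated nuclei and subtract the wild-type rescue mean from the mutant mean, with unrescued knockdown showing that the assay detects damage that wild type prevents. A nuclear excess would support her label. Without one, the spreads point to accelerated deprotection in mitosis.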